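Half the T cells in a gene-edited culture can glow green while the protein they were meant to regain stays almost absent. The green reporter has its own promoter, which possibly suppresses the one driving the corrective gene.

Malaria researchers meet a comparable gap in mosquitoes kept hot. Parasites establish cysts in the gut, but many infections never progress to the salivary glands, so counting cysts greatly overestimates how many insects become infectious.

The mechanisms differ, but each marker certifies only part of a sequence.

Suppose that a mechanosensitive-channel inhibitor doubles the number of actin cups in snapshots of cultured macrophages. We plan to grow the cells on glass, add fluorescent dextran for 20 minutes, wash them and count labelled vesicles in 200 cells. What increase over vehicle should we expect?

This forecast crosses from a stage in progress to a finished product, and anything lost between them inflates it. Cups stand where the reporter and cysts stood, with vesicles as the outcome. Cups could even double simply by lasting twice as long, so predicting doubled uptake may be too generous.

Intact Hydra gives grounds for caution: 50 µM GdCl3 markedly raises cups but produces no detectable rise in filled macropinosomes after 20 minutes, and the reason is unsettled. Macrophages might raise both, so no increase can yet be specified. Plan cell numbers on the vehicle yield, pulse and wash both groups in parallel, and adopt a larger yield only if retained dextran demonstrates it.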